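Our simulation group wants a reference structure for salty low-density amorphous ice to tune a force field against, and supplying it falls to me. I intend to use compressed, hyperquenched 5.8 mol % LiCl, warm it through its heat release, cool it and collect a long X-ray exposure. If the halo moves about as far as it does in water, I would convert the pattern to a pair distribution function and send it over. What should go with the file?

The name on the file matters most, because they will tune their model to whatever state I say it is. This glass shifts its halo almost as far as water and releases heat near 140 K while, to all appearances, just relaxing. A longer exposure of the product can't tell me how it formed.

Since other labs' results conflict, I need evidence from our batch. I'll bring it and pure water to 175 K at 1.9 GPa, decompress to 0.15 GPa at 140 K, and quench to 77 K. Then I'll compare first scans at 30 K/min and ambient pressure, looking for the dense state's glass transition near 120 K. A big 140 K step on a second scan is no shortcut, as pressure-amorphized LiCl can have one and still be polyamorphic. I'll also take patterns during warming, to see whether the halo jumps or drifts.

Until then, I'll mark the mechanism as provisional. If water alone shows the lower transition and our halo drifts, the file goes out as "expanded LiCl glass, probably formed by relaxation."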